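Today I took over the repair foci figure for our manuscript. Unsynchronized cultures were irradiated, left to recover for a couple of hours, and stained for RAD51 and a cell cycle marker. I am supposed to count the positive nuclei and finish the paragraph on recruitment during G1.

A phase marker tells me where a cell was when it was fixed. Some of my G1 cells could have been hit in G2 or mitosis and divided since, which a brief EdU label would miss. Before writing, I will repeat the experiment with and without nocodazole, starting at 50 ng/mL, from one hour before irradiation to fixation. Each arm gets its own sham to subtract. If stopping division removes the G1 foci but spares those in S/G2, the damage was probably inherited. I can credit G1 only with what remains.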